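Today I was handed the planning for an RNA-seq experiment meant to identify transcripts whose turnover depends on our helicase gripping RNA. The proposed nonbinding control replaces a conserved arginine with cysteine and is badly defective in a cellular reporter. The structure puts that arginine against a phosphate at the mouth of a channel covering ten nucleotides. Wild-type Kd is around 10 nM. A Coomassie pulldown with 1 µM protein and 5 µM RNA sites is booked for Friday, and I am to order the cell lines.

The whole design assumes that this mutant lets go of RNA, and I doubt that it does. It loses one outer contact and keeps the rest of the channel. I expect Friday's band to be close to wild type, despite the reporter defect.

For protein P and sites R, I set S = P + R + Kd and calculate the bound fraction as [S − sqrt(S² − 4PR)] / (2P). Even at a Kd of 100 nM, I get about 98%. Short washes should preserve most of a stable complex unless dissociation speeds up greatly.

If the arginine also recruits a partner, I could end up blaming RNA release for transcript changes caused by losing that partner. I will hold the order, test partner binding, and add a serine version to check for disulfide artifacts.

Experience elsewhere is mixed, so I need my own affinities from gel shift titrations with trace RNA. Meanwhile I will design a control lacking several central contacts, and verify that it folds and fails to bind.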